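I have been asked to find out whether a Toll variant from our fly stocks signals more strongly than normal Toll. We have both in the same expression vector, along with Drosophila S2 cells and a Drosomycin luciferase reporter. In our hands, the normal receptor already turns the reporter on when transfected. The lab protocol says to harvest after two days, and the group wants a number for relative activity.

Most people would transfect the usual amount and read at two days. But both receptors are active, and by then there may be enough of either to drive the response to its ceiling. The weaker one would catch up, and even a threefold difference could vanish. Toll signals through several intermediates, but that alone is no reason to wait.

So I will lyse about 9 hours after adding the mix, starting with 100 ng each of receptor and reporter plasmid per well of a 24-well plate. That timing rests on limited mammalian evidence, so I will also titrate at 24 hours, doubling receptor plasmid from 6 ng until the signal levels off. Reporter stays fixed, and empty vector equalizes total DNA.

For each condition, I will divide by the matching empty-vector signal, then divide mutant induction by normal induction. I want both clearly above background and still rising. If they are barely detectable, I will go later. I will blot matched wells for equal Toll and give the group each ratio with its hour and dose.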